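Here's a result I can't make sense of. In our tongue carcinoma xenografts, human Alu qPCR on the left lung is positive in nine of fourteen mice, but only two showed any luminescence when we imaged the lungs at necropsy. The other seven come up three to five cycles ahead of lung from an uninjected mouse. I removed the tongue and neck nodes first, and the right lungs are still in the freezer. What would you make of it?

My best bet is that the seven weak positives are human DNA carried over at necropsy. Alu qPCR detects less than one cell's worth of DNA, so instruments used on the tongue and nodes could easily add that much. Three to five cycles is only about 8 to 32 times background, and your uninjected mouse doesn't control for this unless it was dissected with the same used tools.

The next possibility is tumour cells or debris aspirated from the tongue, in life or at euthanasia. They could also be real micrometastases, since small deposits can stay dark even in excised lungs, and luminescence fades quickly after death. How much imaging misses varies with the model and possibly the mouse strain, so check yours against histology. For now, I'd report two lungs positive by both methods, assuming those two are among your nine, and seven as unconfirmed.

First, rerun the DNA at equal input with an extraction blank, several uninjected lungs and a standard curve of your line's DNA diluted in mouse DNA. Alu background varies, so some of the seven may fall within the normal range. Also check whether the positives follow dissection or extraction order.

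The right lungs are your best deciding test, so don't homogenise them. Cryosection at several levels and stain for human mitochondria or Ku80, with adjacent H&E, using the luminescent cases and an uninjected lung as controls. A rabbit primary avoids mouse IgG background. Nests in the parenchyma support metastasis, material in the airways suggests aspiration, and loose cells on the pleura suggest carryover. Negative sections can miss rare cells, while repeating the PCR on these lungs won't settle it because they probably met the same instruments. If the dark lungs do contain nests, score and power future experiments on histology.

Next time, take the lungs first with fresh tools and gloves, and clean instruments with 10% bleach followed by a water rinse, since ethanol doesn't destroy DNA. Dissect an uninjected mouse midway through, and image the lungs promptly in 150 to 300 µg/ml luciferin. If the staining is inconclusive, that cleaner cohort should tell you whether the weak positives persist.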